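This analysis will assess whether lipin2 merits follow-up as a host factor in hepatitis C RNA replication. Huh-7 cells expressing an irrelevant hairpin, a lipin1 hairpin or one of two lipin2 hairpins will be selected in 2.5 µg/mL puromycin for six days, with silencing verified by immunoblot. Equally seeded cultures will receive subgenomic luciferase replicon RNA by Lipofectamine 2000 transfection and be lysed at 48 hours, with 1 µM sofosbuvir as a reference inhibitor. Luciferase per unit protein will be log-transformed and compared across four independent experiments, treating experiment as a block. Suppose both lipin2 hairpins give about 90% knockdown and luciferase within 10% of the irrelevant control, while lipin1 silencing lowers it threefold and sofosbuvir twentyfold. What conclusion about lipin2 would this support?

Let's start with what makes the light. Luciferase reports translation of replicon RNA, and that RNA can be either what we transfected or what the viral polymerase subsequently made. Lipofection can leave input RNA around for some time, so we could imagine a signal that barely depends on replication and therefore ignores any host factor. If there were no replication at all, though, sofosbuvir would do essentially nothing. It lowers the signal twentyfold, so roughly 95% of our control signal depends on RNA synthesis. That leaves ample room to see a defect, and the threefold fall with lipin1 shows that the readout can respond to a hairpin.

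Next we ask whether something could hide a real loss. Lipin2 silencing might alter membrane lipids and improve RNA delivery, offsetting poorer replication. To conceal a lipin1-sized effect, it would have to raise delivery about threefold and cancel the defect almost exactly with both hairpins. That is an unlikely coincidence. Equal seeding and normalization to protein also limit any masking by cell number.

Then we have the remaining 10% of lipin2, along with lipin1, which catalyses the same reaction. Either could supply enough activity, so we cannot claim that lipin2 has no role under any circumstances. But our question is whether it merits follow-up, and two independent hairpins removing most of the protein without an effect is a reasonable test of that. If lipin2 were not a limiting factor, this is just the pattern we would draw.

We would conclude that lipin2 is not appreciably required for HCV subgenomic RNA replication in Huh-7 cells at this depth of knockdown, and that it does not merit priority as a replication factor, whereas lipin1 does. The result says nothing about entry, assembly or release, which this replicon does not measure.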